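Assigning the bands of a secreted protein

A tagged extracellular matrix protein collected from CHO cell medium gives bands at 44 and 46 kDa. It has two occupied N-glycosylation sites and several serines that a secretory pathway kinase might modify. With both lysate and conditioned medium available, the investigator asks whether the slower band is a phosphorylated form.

Judge phosphorylation after removing the glycans. Divide each denatured sample, with its SDS countered by nonionic detergent, into mock, phosphatase, PNGase F, and sequential double digests, adding phosphatase last. Compare the double digest with PNGase F alone. If two bands become one containing their summed signal, phosphate probably separated them.

Either enzyme alone can leave such a pair intact, even when a phosphatase control works, perhaps because glycans conceal the phosphate or its shift. This behavior is sparsely documented, so confirm the assignment using deglycosylated material on a Phos-tag gel.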